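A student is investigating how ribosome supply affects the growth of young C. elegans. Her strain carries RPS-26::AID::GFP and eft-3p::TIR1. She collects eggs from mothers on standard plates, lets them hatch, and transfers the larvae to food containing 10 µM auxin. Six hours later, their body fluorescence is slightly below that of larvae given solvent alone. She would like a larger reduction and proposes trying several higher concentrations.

Auxin removes tagged protein only where and when TIR1 is present.

**When does the driver become the obstacle?** It does when mothers are treated to deplete hatchlings. There gld-1p can fail even at high doses, so one starts with sun-1p.

**Does that apply here?** No. She treats the larvae themselves, and eft-3p supplies TIR1 in the somatic tissues she measures.

**What should she do?** She should titrate as proposed, compare background-subtracted fluorescence per area with same-strain solvent controls, and choose the lowest dose that gives the reduction she needs.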